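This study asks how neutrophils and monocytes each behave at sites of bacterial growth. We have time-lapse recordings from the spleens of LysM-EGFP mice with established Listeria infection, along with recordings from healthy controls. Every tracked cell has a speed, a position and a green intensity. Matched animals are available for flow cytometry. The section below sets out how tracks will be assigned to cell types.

Tracks from infected spleens will be pooled as myelomonocytic cells by default. Although resting neutrophils are severalfold brighter than monocytes, we expect their histograms to nearly coincide in established infection, so a cutoff from healthy mice would mix them. The evidence for this is limited and qualitative, and we will check it as follows.

We will run control and infected spleens at identical cytometer settings, matching the imaging dose and timing. Ignoring EGFP, we will divide CD11b-positive cells into neutrophils (Ly6G-positive, Ly6C-intermediate) and inflammatory monocytes (Ly6G-negative, Ly6C-high). For each mouse, we will divide the neutrophil median EGFP by the monocyte median. We will also scale identically binned histograms to sum to one and total the smaller value in each bin. Half this overlap is the minimum classification error for equally common populations.

If controls separate and surface markers remain distinct after infection, we will treat merging as probably biological and compare each population with its baseline. Where overlap is substantial, claims about either subset will require another label or a depletion verified as selective.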